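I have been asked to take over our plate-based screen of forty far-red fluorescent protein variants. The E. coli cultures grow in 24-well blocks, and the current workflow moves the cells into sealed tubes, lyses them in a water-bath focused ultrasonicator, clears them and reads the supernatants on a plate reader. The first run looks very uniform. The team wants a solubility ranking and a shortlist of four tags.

No probe touches these samples, but this is still sonication. A variant can mature and fluoresce inside aggregates, and ultrasound can move them into the supernatant, probably by fragmenting them. That might explain the uniformity. The ranking should come from mild detergent extraction with the ultrasonicator left out.

First, I'll grow replicates with one temperature, maturation time and freezing history. Each batch needs mEGFP, empty vector and, if we have one, a known aggregator.

Second, I'll harvest into tared tubes and add 4 µL of B-PER per milligram of wet cells. I'll vortex gently, avoiding bubbles, and rock for 15 minutes at room temperature. If viscosity interferes, every tube gets nuclease.

Third, I'll withdraw some total lysate and spin the rest for 10 minutes at more than 20,000 × g. That means using the microcentrifuge, as our plate rotor is too slow. Each pellet goes back into B-PER at the volume of its supernatant.

Fourth, I'll read supernatant (S), pellet (P) and total, subtracting background and diluting until the response is linear. S + P should come close to the total. Variants get ranked by S/(S + P), with ties wherever replicate variation exceeds the difference.

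Fifth, I'll inspect the controls. Poor mEGFP extraction points to unbroken cells, in which case I'll repeat everything with a freeze-thaw. I'll also run fractions on SDS-PAGE, because the reader cannot see dark, misfolded protein.

Sixth, I'll test the premise. It rests on practitioners' observations, and labs disagree, so I'll divide several cultures between B-PER and our instrument. If both fully release mEGFP, any variant released only by ultrasound is a suspected aggregator.

Finally, easy extraction doesn't establish that a protein is monomeric. The four finalists need size-exclusion chromatography, ideally with light scattering, followed by the organized smooth endoplasmic reticulum assay and trial fusions in mammalian cells.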